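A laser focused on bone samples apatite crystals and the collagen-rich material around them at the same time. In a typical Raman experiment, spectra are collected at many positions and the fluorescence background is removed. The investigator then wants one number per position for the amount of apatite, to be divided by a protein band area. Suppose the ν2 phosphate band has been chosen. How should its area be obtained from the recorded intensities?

Scattering from the constituents adds, so the intensity at Raman shift x is

I(x) = mP(x) + cO(x) + B(x),

where m and c are the amounts of mineral and matrix, P and O are their spectra, and B is leftover background.

Removing B and integrating gives mAₚ + cAₒ, where Aₚ and Aₒ are the areas of P and O within the window. This measures mineral only if Aₒ is zero. However, the matrix has a shoulder near 393 cm⁻¹, extending over about 380–410 cm⁻¹. The fractional excess, cAₒ/(mAₚ), therefore grows as mineralisation falls. Tightening the window reduces Aₒ without eliminating it.

The same equation dictates the baseline. An anchor on the shoulder mistakes cO for B, lifting the line and removing true phosphate. Any residual background should instead be drawn between about 370–378 and 495–505 cm⁻¹, short of another matrix band at 520–545 cm⁻¹.

The two remaining terms must be separated by shape. Over 375–500 cm⁻¹, write

I(x) − B(x) = G₀ + G₁ + G₂ + G₃ + G₄,

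with each G a non-negative Gaussian. G₀ represents matrix and is centred within 388–397 cm⁻¹. The rest start near 420, 430, 450 and 460 cm⁻¹, with widths bounded to keep them from taking over the shoulder. Adjust these settings on the mean spectrum, where noise is lowest, then fit individual spectra with centres and widths nearly fixed.

Integrating Gaussians of height h and full width at half maximum w gives

ν2 area = 1.0645 × (h₁w₁ + h₂w₂ + h₃w₃ + h₄w₄).

G₀ is excluded, and only the total has physical meaning.

If the model holds, residuals at 380–410 cm⁻¹ are featureless, the total survives changed starting values, and G₀ scales with amide III. Supporting evidence is limited, so test the extremes. Hypochlorite-deproteinised bone should need no G₀. EDTA-demineralised bone reveals O, which, scaled by amide III, estimates the matrix left in the sum. Note the ν1 width as well, because poorer crystallinity increases relative ν2 area.

When noise defeats fitting, integrate 410–460 cm⁻¹ over that baseline and declare the surviving organic contribution.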